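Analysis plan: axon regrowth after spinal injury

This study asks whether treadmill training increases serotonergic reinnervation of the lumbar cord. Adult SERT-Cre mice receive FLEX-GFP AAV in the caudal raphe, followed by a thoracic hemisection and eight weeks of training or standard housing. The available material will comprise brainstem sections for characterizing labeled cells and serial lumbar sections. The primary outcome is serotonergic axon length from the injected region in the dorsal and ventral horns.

Axon identity will be established within each horn, because Cre-independent expression can label other descending neurons even when most labeled somata are serotonergic. Sections will be triple-stained for GFP, serotonin transporter and serotonin. Only GFP fibers accompanied by either marker through successive confocal planes will contribute to the outcome. Remaining fibers will be tabulated as unconfirmed, since genuine axons may stain weakly. The extent of leak in this pathway is uncertain, so specificity will be calculated for every animal and region as confirmed length divided by all GFP axon length.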